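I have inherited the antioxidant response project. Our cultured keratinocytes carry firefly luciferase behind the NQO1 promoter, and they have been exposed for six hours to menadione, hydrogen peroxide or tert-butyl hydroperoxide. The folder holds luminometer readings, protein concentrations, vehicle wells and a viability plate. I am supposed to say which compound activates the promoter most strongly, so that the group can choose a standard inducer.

Dividing treated light by vehicle light assumes that the compounds leave the reporter alone. But luciferase has to be translated and remain active, and oxidants can interfere with both. Each compound could hide a different share of its own induction, pushing the strongest down the list. Vehicle wells contain no oxidant, and neither protein nor viability tells me whether luciferase works. Rinsing will not undo damage. I should therefore base the ranking on mRNA.

1. I will incubate lysate from untreated, luciferase-expressing cells with each dose or its vehicle for six hours, including oxidant-only blanks. Reducing agents stay out until the assay because they can quench oxidants. Retention is treated activity divided by vehicle activity, provided the vehicle sample keeps a usable signal.
2. I will expose cells with constitutive luciferase identically and measure both light and luciferase mRNA, since even that promoter might respond. Less light per transcript means interference.
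3. I will accept luminescence only at doses where neither test shows a loss beyond replicate scatter. A failure means lowering the dose and retesting, or comparing every compound by quantitative RT-PCR.
4. I will split at least three independent cultures per condition for lysate and RNA. I need luciferase, native NQO1 and a reference transcript that I confirm is steady, plus reactions without reverse transcriptase to detect DNA.
5. I will calculate ΔCt = Ct(target) − Ct(reference). With amplification efficiency near 100%, mRNA fold is 2^(ΔCt vehicle − ΔCt treated). Reporter fold is background-subtracted light per unit protein, treated over vehicle.
6. I will report both and follow mRNA if the rankings conflict.

I do not know that our doses harm luciferase, which is why I am testing them. Nor can I repair the old readings by dividing by retention, because exposure in lysate differs from exposure inside a cell.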